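Measurements that rely on the same fallible step can be wrong in unison.

In videos of airway tissue, both the beat frequency of the cilia and the area in motion can stay substantial at chemical doses that kill most cells. Drifting debris may be responsible. Both numbers come from flickering pixels, so survival needs its own assay.

In optical scans of the eye, collagen can alter the light's polarization and make intact tissue look torn. The gap recurs in slice after slice, because every slice uses the same detection method. In both fields, a useful second test must be able to escape the first one's error.

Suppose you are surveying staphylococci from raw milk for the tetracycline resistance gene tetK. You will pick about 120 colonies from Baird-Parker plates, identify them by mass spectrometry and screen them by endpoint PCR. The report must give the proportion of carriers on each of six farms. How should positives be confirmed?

Repeat PCRs resemble extra slices, and sequencing the amplicon resembles taking a second number from the video. All depend on whatever template reached the tube, so stray copies from the milk community would inflate the count.

A reproducible band with the right sequence does not establish carriage. Template at a thousandth of carrier level or less can still amplify after five single-colony passages. Measure its abundance as follows.

1. Extract DNA from an early purified culture.
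2. Run replicate qPCRs for tetK and single-copy tuf, including a verified carrier, a noncarrier and an extraction blank.
3. Calculate the efficiency-corrected ratio, relative to the carrier.
4. Treat values near 1 as supporting carriage, allowing for plasmid copy number, and those around 0.001 or below as traces. For intermediate values, test several colonies.
5. Sequence the genomes of representative and ambiguous isolates, searching the raw reads too.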